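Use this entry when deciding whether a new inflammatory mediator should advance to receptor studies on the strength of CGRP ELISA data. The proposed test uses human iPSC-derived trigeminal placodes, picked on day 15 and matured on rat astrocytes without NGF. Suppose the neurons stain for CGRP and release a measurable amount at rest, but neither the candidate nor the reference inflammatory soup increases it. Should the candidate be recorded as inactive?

1. **Retest in cultures that retain their original flat cells.** Picking placodes away from those cells largely removes CGRP. Rat astrocytes restore expression and resting release but not the soup response, so a good baseline cannot validate this negative. Exactly what the flat cells contribute is unknown.
2. **Detach everything with Accutase on day 15, and plate 200,000 cells/cm² on Matrigel.** These workable settings preserve evoked release, while unpassaged dishes overgrow.
3. **Grow to at least day 55.** Use N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin, since this is the only medium in which the approach is established.
4. **Apply candidate, soup or vehicle for 24 hours.** Equalize forskolin, which is itself a stimulus. Include four hours of 80 mM KCl to show that release is possible.
5. **Read the controls first.** Soup can roughly triple release. If it fails again, investigate the induction and ELISA.
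6. **Record the original result as inconclusive.** Call the candidate inactive under these conditions only if it fails in mixed wells that respond to soup.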